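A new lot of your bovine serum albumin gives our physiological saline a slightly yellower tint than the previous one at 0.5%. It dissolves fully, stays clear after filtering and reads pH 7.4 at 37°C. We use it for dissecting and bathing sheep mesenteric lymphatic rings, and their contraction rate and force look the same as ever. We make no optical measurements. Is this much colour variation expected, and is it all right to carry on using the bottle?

Yes, that much variation is expected, and it is fine to carry on using the bottle. Albumin carries traces of plasma pigments such as bilirubin, and the amount differs between lots. Full dissolution, a clear solution, the right pH and unchanged contractions cover what matters for your rings. Just note the lot number and changeover date in your records.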